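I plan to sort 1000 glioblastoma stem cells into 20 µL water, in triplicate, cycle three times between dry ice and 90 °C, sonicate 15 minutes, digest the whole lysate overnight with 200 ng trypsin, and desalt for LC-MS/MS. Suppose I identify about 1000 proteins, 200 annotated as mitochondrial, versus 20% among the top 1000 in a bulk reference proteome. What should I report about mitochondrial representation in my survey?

Water swells cells osmotically, and repeated freezing, heating to 90 °C and sonication break up both the plasma membrane and organelles while denaturing their proteins. Because you digest the whole lysate, membrane fragments and aggregates stay in the tube with the trypsin. A protein need not dissolve to be identified, provided that some of its peptides are released.

Detergent-free lysis could favour cytosolic proteins if mitochondria stayed intact or were discarded in a pellet, but your treatment disrupts them and has no clearing spin before digestion. Small, very hydrophobic proteins may yield few peptides, as they also do in bulk preparations. Most abundant mitochondrial proteins, however, are soluble or have large exposed domains. A substantial extraction loss would push your mitochondrial share below the reference, and you have 20% in both. The top 1000 bulk proteins are also the appropriate comparison, since a low-input run mainly detects abundant proteins.

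You can therefore report that mitochondrial proteins are represented at the expected frequency for this depth of coverage. Give the count for each replicate, name the annotation source used for both lists, and state that the percentage refers to protein identifications.

Suitable wording would be, "Of approximately 1000 proteins identified from 1000 sorted cells, 200 (20%) were annotated as mitochondrial, matching the 20% among the 1000 most abundant proteins in the bulk reference and indicating no overall under-representation of mitochondrial proteins."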